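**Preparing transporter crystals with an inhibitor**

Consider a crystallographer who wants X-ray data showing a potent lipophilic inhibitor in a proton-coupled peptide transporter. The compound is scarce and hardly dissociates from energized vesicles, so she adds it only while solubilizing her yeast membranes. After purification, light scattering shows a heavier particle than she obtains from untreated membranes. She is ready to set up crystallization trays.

Scarce compound is best spent on purified protein. A crystal, like a cryo-EM grid, can reveal only the ligand that reaches it, and an apparently irreversible inhibitor may be absent after extraction and drug-free chromatography. Yet the same compound may bind in detergent, even if a proton gradient normally hastens the reaction.

Begin with a two-hour incubation on ice at 100 µM, keeping more inhibitor than transporter. Tight binding can outlast one further sizing run and concentration, so the compound need not always be in every buffer.

Light scattering measures mass without identifying its source. Early drug exposure can cause a transporter to pick up a host complex, so a heavier particle is no proof of self-association or of an occupied site. Run a gel and identify the bands against the yeast proteome before screening.

Success varies from one laboratory to another, and these conditions are not established for every transporter. Check by growing crystals with and without the final incubation and inspecting difference maps calculated before any ligand is modeled.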